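In COS-7 cells transiently transfected with androgen receptor, a luciferase reporter driven by the natural prostate-specific antigen (PSA) promoter is strongly induced at 10 nM dihydrotestosterone (DHT) yet almost silent at 1 nM. Assuming that 1 nM works nearly as well because DHT binds its receptor tightly can therefore overestimate induction roughly tenfold or more.

The reporter construct changes the dose response. GRE2-TATA-Luc (GRE2), which has two hormone response elements, also rises steeply, but at lower doses. The promoter is the likely reason, though plasmid backbone differences could contribute. For low-dose work in this system, use GRE2. It gives roughly 25-fold induction at 1 nM, but only about twofold at 0.1 nM, and its elements are not androgen-selective. Another common reporter, MMTV-Luc, has high background in these cells and is weakly induced even at 10 nM.

This pattern applies to wild-type receptor after 24 hours of DHT in 10% charcoal-stripped serum. Results differ between labs, so check it in your own setup. The PSA threshold isn't established for other promoters, cell lines, androgens or endogenous genes, so pilot those too.

Run your reporter beside GRE2 with vehicle and 0.1, 1 and 10 nM DHT. Compare vehicle signals too, since high background can mask induction.

- If yours responds well at the doses you need, keep it.
- If only yours is flat at 1 nM but strong at 10 nM, switch reporters or locate its rise. For PSA, first try adding 2, 3 and 5 nM, plus 30 and 100 nM to look for a plateau, and fit a Hill curve with a free slope.
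- If both respond only at 10 nM, check the DHT stock, then try replenishing hormone or reducing serum.
- If neither responds, check transfection and receptor expression.

When comparing receptor variants, one workable recipe is to normalize signals to receptor protein, express them relative to vehicle-treated wild type, and compare each variant with wild type at each dose. Retest important variants on the PSA reporter at 0, 1 and 10 nM DHT. This catches reversals, since a gain on one reporter can be a loss on the other, though which better reflects endogenous genes isn't established.

Receptor affinity remains the right guide to doses in a cell-free binding assay. One reporter is enough if your question concerns only that construct, and comparing 10 nM with vehicle suffices for an on/off check of wild-type receptor in this system. If your conclusion depends on lower doses, measure them before committing to a reporter.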